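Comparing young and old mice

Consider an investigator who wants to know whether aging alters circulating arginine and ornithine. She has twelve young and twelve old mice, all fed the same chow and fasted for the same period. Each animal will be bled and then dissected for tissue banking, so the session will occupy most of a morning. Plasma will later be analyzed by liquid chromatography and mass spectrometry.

She should centrifuge each blood sample as soon as it is drawn and quick-freeze the plasma for storage at −80°C, leaving dissection to a partner. Saving chilled tubes for one spin is unreliable. After roughly two hours on ice, even cleanly collected blood can give arginine below 20 µM and ornithine above 150 µM, although arginine is normally the more abundant. Continuing arginase activity is the probable explanation. How often this happens is unknown, so any proposed delay must first be tested against immediate separation, using split samples from both age groups.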